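To remove one type of immune cell from a macaque for months, researchers can deliver the gene for an antibody against it. Experience with HIV antibodies predicts rapid rejection, yet a simple mouse and macaque hybrid can persist. Evidence is limited, but the HIV antibodies may mislead because they are so heavily mutated.

What looks like a law of the technique may be a trait of the examples studied first.

**Exercise**

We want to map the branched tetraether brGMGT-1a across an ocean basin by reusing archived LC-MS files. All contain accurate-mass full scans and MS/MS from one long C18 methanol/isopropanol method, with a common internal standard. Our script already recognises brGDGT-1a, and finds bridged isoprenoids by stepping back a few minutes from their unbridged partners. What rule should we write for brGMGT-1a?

**Solution**

The script's idea of what a bridge does was formed on a single family, and reusing it would impose that family's behaviour on another. Isoprenoids are the examples studied first, as the HIV antibodies were. Stepping backwards would skip the target in every file and leave a falsely blank map.

The correct direction comes from observation and remains unexplained. In this separation, brGMGT-1a lags brGDGT-1a, forming two peaks at roughly +0.4 and +0.7 minutes.

Have the script anchor on m/z 1022.010 and extract 1019.994 within 3 ppm, examining the next minute first and flagging candidates elsewhere. Accept peaks only where MS/MS shows suppressed loss of an entire alkyl chain, because brGDGT-1b has an identical mass. Leave those without spectra unconfirmed. Add both confirmed peaks together and divide by the internal standard's area.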